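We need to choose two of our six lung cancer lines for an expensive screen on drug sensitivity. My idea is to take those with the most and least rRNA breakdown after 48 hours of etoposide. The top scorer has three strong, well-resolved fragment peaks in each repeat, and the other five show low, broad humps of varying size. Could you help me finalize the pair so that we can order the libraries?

First run Mycoplasma PCR on the cultures behind all six scores. Broad humps are the usual chemotherapy response in clean cells. Infection can produce sharp peaks like your top scorer's and may inflate its score by an unknown amount, so you could select a line for being contaminated. Peak shape alone cannot settle this.

Replace any positive line with tested, clean stock and treat it again. Then rank by abnormal area, including the humps, divided by combined 28S and 18S area, relative to matched controls. Confirm the pair by cell counts and drug-free regrowth before ordering, since cells can die with little disruption.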